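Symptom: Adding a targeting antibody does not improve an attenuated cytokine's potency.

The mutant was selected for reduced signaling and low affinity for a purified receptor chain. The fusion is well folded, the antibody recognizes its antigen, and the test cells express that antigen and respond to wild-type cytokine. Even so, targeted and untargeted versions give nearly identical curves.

Check whether the cytokine alone still binds cells expressing its full receptor. Another chain may already tether it, making the antibody redundant. Potency and single-chain affinity cannot reveal this.

Compare tagged mutant and wild type in a flow titration, omitting the targeting antibody and subtracting receptor-negative signal. If binding persists, switch to a mutant with greatly diminished cell binding that signals at high concentration. For IL-12, try the p40 interface first. Evidence is limited to a few IL-12 designs, so verify the replacement by repeating the targeted versus untargeted comparison.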